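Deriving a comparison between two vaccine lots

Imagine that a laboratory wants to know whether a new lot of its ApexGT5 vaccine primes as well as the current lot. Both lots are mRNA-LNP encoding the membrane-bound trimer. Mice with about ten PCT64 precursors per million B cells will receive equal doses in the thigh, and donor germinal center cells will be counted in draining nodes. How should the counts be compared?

Each count reflects the starting precursors, the response per precursor, and the fraction of cells recovered. After background subtraction, the mean is approximately C = N × R × f. Equal transfers hold N constant, and identical tissue collection holds f constant, so C(new)/C(current) estimates R(new)/R(current).

For that ratio to be informative, the shared route must support a response. This condition breaks down for soluble ApexGT5 protein in Sigma adjuvant, which scarcely primes such rare precursors from muscle despite working intraperitoneally. Here neither group receives soluble protein. Both receive mRNA-LNP encoding membrane-bound trimer, which primes well intramuscularly. Changing the route for either lot would only introduce a second difference into R.

The ordinary matched design therefore stands. Randomize recipients between lots, include a buffer group for background, and inject every mouse in the thigh. Collect the same nodes on the same day, with epitope-specific serum IgG as a supporting measurement. Calculate the ratio with its confidence interval, and judge the new lot against the laboratory's usual acceptance margin.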